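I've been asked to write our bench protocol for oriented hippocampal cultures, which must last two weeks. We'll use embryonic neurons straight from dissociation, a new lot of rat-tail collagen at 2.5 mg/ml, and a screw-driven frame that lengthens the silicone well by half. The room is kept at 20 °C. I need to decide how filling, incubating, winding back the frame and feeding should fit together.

Winding back is the step that does mechanical work on the sample, and the sample's properties will be changing by the minute. Early on, small fibrils can apparently rotate in liquid. Once they join up, shortening crumples the whole structure, and the cells caught in it probably share the stress.

My instinct is to let the collagen set undisturbed, trusting that round cells without neurites have little to break. But roundness doesn't save these neurons. At this strain, release after setting kills most within three days, while leaving them apparently viable at two hours. I'd be writing a protocol that passes inspection on Monday and fails by Thursday.

The frame must therefore come back while the collagen is still partly fluid. My draft will say to fill ice-cold, hold about five minutes on the bench, wind back, incubate 30 minutes at 37 °C, and feed. Since lot and temperature affect gelation, I'll first image labelled collagen and choose the earliest release that aligns well. Random fibrils will suggest I'm too early, and wrinkles too late. I won't assume fifteen minutes is safe merely because it aligns. Acceptance will rest on day 3 survival beside an unstretched gel.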